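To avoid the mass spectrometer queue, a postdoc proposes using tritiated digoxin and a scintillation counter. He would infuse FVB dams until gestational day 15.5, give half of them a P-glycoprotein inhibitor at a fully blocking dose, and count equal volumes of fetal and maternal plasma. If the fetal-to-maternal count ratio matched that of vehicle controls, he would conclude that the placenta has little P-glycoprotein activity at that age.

That conclusion would not follow, however precise the counting. In FVB mice in late gestation, even genetic removal of P-glycoprotein has little effect on digoxin's fetal-to-maternal plasma ratio. Yet the pump is already working on day 15.5, when its removal roughly triples the ratio for paclitaxel. Labeling digoxin changes how it is detected without making it a better placental probe. Counting maternal brain would not rescue the design either, because deletion raises that ratio about fortyfold while the fetal ratio stays nearly flat.

He should infuse paclitaxel, using Taxol brought to 3.51 mM with water, at 1.0 µL/h subcutaneously for 48 hours. Inhibitor and vehicle groups should both finish on day 15.5. He can then divide the inhibited fetal-to-maternal ratio by the control ratio to estimate the pump's effect.

Control fetuses will have only a few percent of the maternal concentration, so the assay must quantify 0.2 ng/mL. He should cancel the labeled digoxin and book the mass spectrometer for paclitaxel.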